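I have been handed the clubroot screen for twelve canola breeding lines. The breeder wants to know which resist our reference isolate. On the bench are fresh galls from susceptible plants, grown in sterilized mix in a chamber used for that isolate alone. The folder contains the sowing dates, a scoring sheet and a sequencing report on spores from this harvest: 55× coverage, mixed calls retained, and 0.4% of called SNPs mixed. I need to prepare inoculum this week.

A hasty verdict that these galls need purifying would cost at least five weeks and mistake a verified stock for a field mixture.

When would I need that step? Galls from a field population can hold several genotypes, so their disease scores may describe no individual race. In that case I would raise isolates from single intact, washed host cells, using all the spores in each. Those usually come out nearly pure and establish much more readily than lone spores. I would then verify each by sequencing.

Here, the verification has already been done on the very harvest I will use. Coverage exceeds 40×, the filters kept mixed calls, and 0.4% falls within the working limit of about 1%. There is no appreciable mixture to resolve.

I will therefore homogenize the galls, filter and count the spores, and give every line the same dose, with a susceptible control alongside. My report will call the isolate nearly pure, since rare genotypes can go undetected, and will limit the resistance ratings to this isolate.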